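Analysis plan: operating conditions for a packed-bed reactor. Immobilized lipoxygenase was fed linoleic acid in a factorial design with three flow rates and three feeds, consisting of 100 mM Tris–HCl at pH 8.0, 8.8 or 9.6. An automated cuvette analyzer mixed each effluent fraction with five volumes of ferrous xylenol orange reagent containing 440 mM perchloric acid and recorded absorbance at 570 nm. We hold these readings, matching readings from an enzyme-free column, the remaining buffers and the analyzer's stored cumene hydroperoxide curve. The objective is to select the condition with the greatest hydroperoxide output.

The stored curve will be replaced by three calibrations, one per feed. Color yield depends on the sample's buffer and pH despite the large acid excess, and in Tris it can roughly double between pH 8 and 10. A common conversion would favor the most alkaline feed, and the factorial model would report that bias as a pH effect.

1. We will run a blank and a cumene hydroperoxide series in each retained buffer at 100 mM, using the effluent program's volumes and timing. If the reagent has been remade, we will run fresh effluent alongside them.
2. We will fit each linear region independently.
3. Concentration will equal (effluent absorbance − enzyme-free absorbance) / that feed's slope. Output will equal concentration × flow rate, in cumene equivalents.
4. Only converted values will enter the model.

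Evidence for the size of this effect is limited and concerns cumene hydroperoxide alone. Before selecting a condition, we will therefore verify that a known amount of linoleic hydroperoxide gives equal recovery in all three buffers.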